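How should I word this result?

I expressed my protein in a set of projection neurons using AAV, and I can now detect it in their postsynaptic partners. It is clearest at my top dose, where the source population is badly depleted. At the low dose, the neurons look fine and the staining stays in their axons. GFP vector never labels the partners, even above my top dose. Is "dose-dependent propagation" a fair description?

Best answer: Your protein turns up downstream only when the source neurons die. That makes AAV escaping from disintegrating terminals and transducing the partners a prime candidate. GFP alone leaves terminals whole, so its confinement offers no reason to prefer propagation.

Repeat the top dose with GFP vector added. Keep total particles, capsid, promoter and harvest time equal to your GFP-only group. If the partners now turn green, the spread is nonspecific. The escape mechanism isn't directly proven, so check them for transgene RNA too. For now, write "detected downstream after degeneration, by an unresolved route."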